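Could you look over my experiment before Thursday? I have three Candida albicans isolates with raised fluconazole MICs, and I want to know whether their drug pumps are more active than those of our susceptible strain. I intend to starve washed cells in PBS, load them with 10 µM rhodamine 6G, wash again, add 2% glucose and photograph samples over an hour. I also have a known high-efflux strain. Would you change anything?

Keep your plan. Buffer loading becomes a problem with coumarin-tagged azoles, which can leave susceptible cells dark unless they are in rich growth medium. Your dye is rhodamine 6G, which loads well into starved cells while their pumps lack energy.

Check that every strain starts bright, then split each suspension and give glucose to only one half. Image at fixed settings, subtract background, and divide each reading by its starting value. Faster glucose-dependent fading than in the susceptible strain indicates greater efflux. Run your high-efflux strain alongside as the positive control.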